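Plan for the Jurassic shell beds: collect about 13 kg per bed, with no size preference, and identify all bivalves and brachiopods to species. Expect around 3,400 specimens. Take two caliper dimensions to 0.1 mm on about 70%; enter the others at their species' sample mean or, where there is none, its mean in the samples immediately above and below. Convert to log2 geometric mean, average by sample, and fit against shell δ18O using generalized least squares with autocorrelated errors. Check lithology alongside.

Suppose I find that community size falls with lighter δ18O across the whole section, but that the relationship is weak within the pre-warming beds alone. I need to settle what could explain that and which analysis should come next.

Let's imagine we wrongly conclude that warming shrank the animals, although our lithology and residual checks looked fine. Working backwards, we first reach the filled-in sizes. Using a species' own sample mean simply weights it by its abundance. Borrowing from neighbouring beds smooths changes, but should mostly involve rare species. Even if 5% of specimens were borrowed and all were wrong by 0.5 log2 units, a sample mean would move only 0.025. That is unlikely to make our trend, and refitting without them will check it.

The bigger blind spot is the averaging, because community size can fall when small species replace large ones without any species shrinking. A single shift during warming could then drive the whole regression, even with autocorrelated errors. Meanwhile, the pre-warming beds probably span little δ18O, so noise could obscure a real slope.

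Our likeliest explanation is therefore a shift towards smaller species during warming, with too little earlier temperature variation to reveal much. Next we should partition size change into species gains and losses, abundance shifts, and within-species change, using measured shells for the last and separating brachiopods from bivalves. Then we add a warming-phase term and compare slopes. A weak but imprecise early slope fits restricted range, while a precisely flat one suggests a threshold or step.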